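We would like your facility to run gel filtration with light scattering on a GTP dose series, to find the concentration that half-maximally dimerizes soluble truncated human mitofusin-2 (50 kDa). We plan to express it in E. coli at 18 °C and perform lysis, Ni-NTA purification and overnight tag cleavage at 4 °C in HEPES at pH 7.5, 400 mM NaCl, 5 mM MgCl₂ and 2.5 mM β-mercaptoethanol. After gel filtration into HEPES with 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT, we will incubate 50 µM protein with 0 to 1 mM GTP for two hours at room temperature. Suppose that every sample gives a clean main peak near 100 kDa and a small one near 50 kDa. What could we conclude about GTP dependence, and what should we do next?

A mass near 100 kDa fits a dimer, but the sample without added GTP has it too. The series therefore contains no transition from which to estimate a half-maximal concentration.

Does that make dimerization independent of GTP? An elongated monomer would not explain the result, because light scattering measures mass independently of shape. Disulfide linkage is unlikely with reductant throughout, the tag has been cleaved, and a clean peak argues against general aggregation. Nucleotide-independent association at 50 µM protein remains possible.

However, adding no GTP does not mean that the protein has never bound it. It was made in cells rich in GTP, and truncated mitofusin-2 can remain tightly dimerized after hydrolysis, with GDP enclosed at the interface. Your purification is cold, contains magnesium throughout, which can stabilize nucleotide binding, and has no step designed to remove nucleotide. Overnight cleavage and gel filtration need not release a trapped ligand. Your starting material may therefore consist of dimers that GTP had already assembled in E. coli.

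I think that carryover is the likeliest explanation, with moderate confidence. What is firm is that these results would neither establish nor exclude GTP dependence.

Before another series, we should denature an aliquot of untreated dimer and analyze the released material by HPLC against GDP and GTP standards. I expect substantial GDP, approaching one per subunit, whereas an empty dimer would favor nucleotide-independent association.

If nucleotide is present, prepare monomer by collecting the 50 kDa fraction or, if that yields too little, by attempting nucleotide removal with EDTA and dialysis followed by gel filtration. Confirm that this material is nucleotide-free and stays monomeric for two hours at the assay concentration with magnesium restored, and then repeat the titration. I expect the dimer fraction to rise with GTP. Report the midpoint as specific to that protein concentration and incubation time, since hydrolysis and persistent dimers prevent it from being read as a binding constant.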